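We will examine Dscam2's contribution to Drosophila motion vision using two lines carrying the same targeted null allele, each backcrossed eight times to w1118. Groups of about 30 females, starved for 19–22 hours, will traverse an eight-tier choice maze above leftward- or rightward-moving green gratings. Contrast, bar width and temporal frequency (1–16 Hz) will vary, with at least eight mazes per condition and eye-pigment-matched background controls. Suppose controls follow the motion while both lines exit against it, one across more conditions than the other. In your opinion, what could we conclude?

Your two lines carry the same null allele, so any real difference between them needs another explanation. Eight backcrosses leave under 1% of the unlinked donor genome, but selecting the allele retains roughly 10–12 cM on each side. That is several megabases and hundreds of genes, with different breakpoints in each line. A linked modifier could easily survive in one, and pigment matching would not control for it. A shared passenger could even cause the reversal in both, although Dscam2 is the likelier cause given its role in lamina wiring.

The difference between lines need not be large, though. About 240 flies making eight choices give a standard error of roughly 0.1 exit positions at best, so a modest shift could carry several conditions across the significance threshold. Compare the lines directly across conditions.

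Gratings can also reverse perceived motion through spatial aliasing, at periods of roughly 5–10° for a normal fly eye. However, your controls follow the same stimuli, so a general stimulus artefact is unlikely. Coarser sampling in the mutants would be part of their phenotype.

I would conclude that both lines still detect motion direction, since motion-blind flies would exit symmetrically, and that losing Dscam2 probably reverses the response under the conditions where they agree. You cannot attribute the broader reversal in one line to Dscam2 alone. If it survives direct comparison, a background modifier is the likeliest explanation, either enhancing one line or suppressing the other. Test each line over an independent null or deficiency, along with the cross between them, and ideally a genomic rescue.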